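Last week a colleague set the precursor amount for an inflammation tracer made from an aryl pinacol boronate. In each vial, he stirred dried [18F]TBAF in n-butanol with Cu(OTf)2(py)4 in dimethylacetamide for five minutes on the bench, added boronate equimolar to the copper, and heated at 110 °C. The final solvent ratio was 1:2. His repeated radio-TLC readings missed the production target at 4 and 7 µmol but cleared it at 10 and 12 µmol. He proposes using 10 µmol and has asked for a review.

Most people would pick the lowest loading that consistently meets the target, and that is the right choice here. Such a series can mislead when the reagents are combined all at once, when copper is dissolved with the boronate, or when copper goes in last. Those sequences deny copper an initial period with fluoride and can make a reaction seem to need extra precursor. His vials all had that period, at room temperature and before any boronate was present. His curve can therefore be read at face value, and he has no reason to redo it.

I would approve 10 µmol of boronate with 10 µmol of copper complex. Going to 12 µmol would consume more material to meet a target he already reaches. The batch record should preserve his order of addition, solvent ratio and heating conditions.

The remaining checks are routine. He should co-inject the nonradioactive reference on HPLC to establish identity, and use an authentic sample of the protodeboronated arene to show that it separates from the tracer.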